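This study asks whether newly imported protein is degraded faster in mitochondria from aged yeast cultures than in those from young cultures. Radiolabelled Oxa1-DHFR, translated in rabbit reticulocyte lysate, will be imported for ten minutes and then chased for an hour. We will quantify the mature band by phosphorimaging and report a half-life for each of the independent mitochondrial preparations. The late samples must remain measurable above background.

**Loading.** The half-lives depend on a strong starting signal, so the precursor will stay in undiluted lysate until it meets the mitochondria. We will omit the customary ammonium sulfate and urea treatment. It reduces Oxa1-DHFR import, probably by removing factors such as TOMM34, and could leave late samples too faint to fit. We will also avoid diluted master mixes, in which this precursor aggregates within minutes.

Mitochondria (50 µg per sample) will be prewarmed for ten minutes at 30°C with 2 mM ATP and 2 mM NADH. Lysate will be added last, at a dose titrated to the signal plateau. A pilot with untreated and denatured halves of one translation will check this choice by absolute protected signal.

**Chase.** After tenfold dilution into cold sorbitol buffer, external protein will be digested with proteinase K (100 µg/ml, 30 minutes on ice). Mitochondria will be treated with PMSF, reisolated and rewarmed.

**Estimation.** We will subtract controls lacking membrane potential, fit S(t) = S(0)exp(−kt), and compare half-lives, ln(2)/k, using preparations as replicates.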